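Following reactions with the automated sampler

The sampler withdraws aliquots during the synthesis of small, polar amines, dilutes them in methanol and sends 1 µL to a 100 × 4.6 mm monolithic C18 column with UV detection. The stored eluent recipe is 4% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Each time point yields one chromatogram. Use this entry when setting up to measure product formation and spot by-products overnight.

The detail that matters is methanol entering an eluent with only 5 mM of the chaotropic anion that retains the amine. Although the injection is below 0.1% of the void volume and passes the usual rules, it can produce changing shoulders that resemble by-products.

1. Increase hexafluorophosphate to about 20 mM in the aqueous component, because this makes peaks more tolerant of the sample solvent.
2. Fill the diluent reservoir with mobile phase if solubility and quenching allow. This removes the solvent mismatch.
3. Where neither change is possible, try 0.5 µL, since a smaller plug causes less disturbance.
4. Shorten cycles with more acetonitrile or a warmer column, because cutting salt risks unstable shapes again.
5. Overlay about six injections from one vial at the highest expected concentration, using the actual diluent and volume. Inspect widths, shoulders and tailing. These starting values come from nicotine on a packed column and need confirming here.
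6. Compare UV spectra before assigning a by-product, because one base can give two peaks.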